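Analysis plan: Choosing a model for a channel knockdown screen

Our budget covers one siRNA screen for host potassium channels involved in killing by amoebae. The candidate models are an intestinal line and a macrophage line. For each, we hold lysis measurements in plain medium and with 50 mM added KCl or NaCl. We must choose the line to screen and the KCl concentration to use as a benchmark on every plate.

Before choosing, we will titrate KCl, NaCl, choline chloride and potassium sulfate in each line, doubling added cation from about 1.5 to 50 mM. Control salts alone can block most killing at the top dose, so our existing data could eliminate a suitable model. A line will qualify if both controls have reliably higher half-inhibitory concentrations (IC50s) than KCl and the sulfate matches KCl per potassium ion. Given similar curve shapes, the benchmark will be the geometric mean of the IC50s for KCl and that line's most potent control.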